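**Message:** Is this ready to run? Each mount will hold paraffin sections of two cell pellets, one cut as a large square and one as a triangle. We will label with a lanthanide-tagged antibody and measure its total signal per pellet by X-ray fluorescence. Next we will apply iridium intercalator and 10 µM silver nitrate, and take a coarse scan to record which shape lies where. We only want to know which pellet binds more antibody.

**Reply:** Beam damage to epitopes needn't concern you, since the antibody binds before any scan.

Layering one stain on another does catch my eye, because the two may deposit together and counterfeit real structures. Silver after iridium can do so, forming flakes that contaminate both channels. That is why silver is normally omitted when nuclei will be counted or measured.

To mislead you, though, the flakes must enter the data that answer your question. Your antibody totals will be recorded before either stain goes on. The later scan need only distinguish a square from a triangle, and silver still stains the cells when flakes are present.

Run it as written. Measure the antibody, counterstain, and match each total to its pellet by shape.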